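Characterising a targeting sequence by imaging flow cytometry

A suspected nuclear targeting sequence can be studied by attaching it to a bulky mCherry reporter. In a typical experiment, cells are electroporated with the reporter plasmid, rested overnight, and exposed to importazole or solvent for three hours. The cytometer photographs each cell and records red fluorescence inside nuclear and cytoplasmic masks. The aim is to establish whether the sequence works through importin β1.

Counting cells whose nuclei fall below a brightness threshold can exaggerate inhibition. Even brief importazole exposure can leave cells with less plasmid-encoded protein overall. Both masks may then darken, although transport really is impaired.

The essential companion sample is a non-nuclear mCherry fusion with an identical promoter, also split between drug and solvent. Its cytoplasm reports the general decline, while its nuclear mask sets the floor near which measurements become unreliable.

Gate live single cells consistently, remembering that a strict mCherry gate can discard dimmed cells, and subtract autofluorescence. For each sample, divide nuclear by cytoplasmic intensity. Then divide the drug value by the solvent value. Uniform dimming leaves this quotient at one. Dependence on importin β1 is supported when it falls below one in at least three independent experiments and the companion shows no equivalent nuclear loss.

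The evidence for declining abundance comes from few proteins, and totals can hold steady or rise under other conditions. The companion may also turn over differently from the reporter. Verify the behaviour of each by immunoblotting whole lysates from both treatments.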